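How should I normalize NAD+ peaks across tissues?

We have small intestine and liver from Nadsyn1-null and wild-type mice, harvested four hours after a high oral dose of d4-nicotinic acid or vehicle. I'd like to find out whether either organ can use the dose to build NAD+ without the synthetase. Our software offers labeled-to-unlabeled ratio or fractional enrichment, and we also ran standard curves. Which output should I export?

Use the standard curves and export absolute amounts. Both ratios treat unlabeled NAD+ as background, although in your nulls it could be the new product.

The reason is that BST1 exchanges bases on nicotinic acid riboside (NAR). Your deuterated ring leaves, endogenous nicotinamide enters, and the nicotinamide riboside (NR) formed goes on to NAD+ without synthetase. The pool can grow while both ratios stay near zero.

Correct M+0 through M+4 for natural isotopes and divide by tissue mass. Separately for each organ and genotype, take the treated mean minus the vehicle mean for total, M+0 and labeled NAD+, with confidence intervals. Decide whether the pool grew from the total.

Then read the pattern. Ring retention gives mostly M+3, since redox cycling strips one deuterium. Exchange predicts extra M+0 alongside extra labeled NAR and unlabeled NR, so check those in the same extracts. Otherwise, decreased breakdown remains an explanation. Check nicotinamide too, because once it is labeled, exchange can introduce label.

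Support for this bypass is still thin, so don't assume an intestinal result holds in liver.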